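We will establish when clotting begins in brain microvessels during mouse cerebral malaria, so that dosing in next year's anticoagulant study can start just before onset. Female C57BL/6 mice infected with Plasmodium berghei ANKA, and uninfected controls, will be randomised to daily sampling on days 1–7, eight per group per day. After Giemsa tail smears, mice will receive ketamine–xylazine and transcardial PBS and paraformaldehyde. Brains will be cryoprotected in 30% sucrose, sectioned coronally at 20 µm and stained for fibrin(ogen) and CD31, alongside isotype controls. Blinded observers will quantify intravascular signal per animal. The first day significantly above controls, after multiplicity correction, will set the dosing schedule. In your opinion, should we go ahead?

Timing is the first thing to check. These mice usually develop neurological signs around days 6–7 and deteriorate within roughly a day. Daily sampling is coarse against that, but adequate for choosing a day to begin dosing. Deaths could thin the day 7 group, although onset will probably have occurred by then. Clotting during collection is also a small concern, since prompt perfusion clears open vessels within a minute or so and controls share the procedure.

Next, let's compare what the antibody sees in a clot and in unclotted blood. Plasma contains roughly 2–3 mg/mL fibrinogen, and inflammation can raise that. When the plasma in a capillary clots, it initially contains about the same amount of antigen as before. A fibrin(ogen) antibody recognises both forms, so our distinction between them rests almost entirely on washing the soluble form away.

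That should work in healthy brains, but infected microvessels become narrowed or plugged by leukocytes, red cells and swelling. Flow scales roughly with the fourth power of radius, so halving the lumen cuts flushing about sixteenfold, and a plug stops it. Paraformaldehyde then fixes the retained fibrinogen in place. That should mainly affect the later days, though, once obstruction has developed. Our question concerns the earliest days, when most vessels are open and the flush works well. What happens to a new clot in one of those?

Unless it is already anchored, it probably leaves with the blood. Early coagula may drift, stick briefly and dissolve well before any vessel stays blocked. Our sections would then record the first deposits able to resist perfusion, and a schedule starting just before that date could miss the beginning of coagulation, possibly by days. More mice, closer sampling or a better antibody would not recover what was washed away. We cannot tell the size of this loss without looking in unflushed vessels.

I would proceed only after adding two-photon imaging of living infected and control mice through thinned skull, starting on day 1, with fluorescent fibrinogen, a plasma label and no heparin. Recordings of 15–45 minutes would let us score bright moving coagula separately from fixed occlusions. We can then perfuse those brains as planned, and time dosing by whichever readout turns positive first.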